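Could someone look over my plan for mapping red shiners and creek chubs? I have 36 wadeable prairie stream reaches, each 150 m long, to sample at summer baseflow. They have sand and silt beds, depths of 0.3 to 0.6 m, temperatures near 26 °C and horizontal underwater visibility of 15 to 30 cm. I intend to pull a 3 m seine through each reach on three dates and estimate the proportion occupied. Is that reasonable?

Best answer: Yes, go ahead and seine. A small seine becomes a poor first choice when open-water fish can be identified by sight and visibility is about 1 m or better. In that water, snorkeling often detects them considerably more often, even if the stream looks hazy. Your visibility is 15 to 30 cm, so a fish would have to be almost touching a mask to be identified. That calls for capture.

Here is how I would run it.

1. Keep measuring horizontal visibility at every visit, along with depth, velocity and temperature. Low clarity and fast current both reduce seine detection, so an empty net is more convincing on some days than others.

2. Seine all the workable habitat in each 150 m reach, keeping effort consistent. Identify the fish in hand and note any places the net could not reach.

3. Complete all three visits within the baseflow season, leaving time for the habitat to settle between them. Record a detection or nondetection for each species on each date.

4. Fit an occupancy model with logit(p) = species intercept + b1 × clarity + b2 × depth + b3 × depth² + b4 × velocity + b5 × temperature. Here p is the chance of detecting the species on one visit to an occupied reach. With one gear, you need no method term. Simplify the model if detections are sparse.

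5. Calculate the chance of missing an occupied reach in k independent visits as (1 − p)^k. For illustration, your three visits would miss about 13% at p = 0.5 and about 34% at p = 0.3.

6. Repeat that calculation at the lower end of the uncertainty interval for p. If either species is still likely to be missed, add visits or a second capture method before treating blank reaches as unoccupied.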